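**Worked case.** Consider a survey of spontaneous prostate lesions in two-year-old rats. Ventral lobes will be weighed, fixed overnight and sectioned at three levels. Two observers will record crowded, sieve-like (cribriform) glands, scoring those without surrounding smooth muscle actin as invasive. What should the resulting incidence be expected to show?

One visible change is standing in for a longer sequence. This exaggerates completion whenever a later requirement goes unmet. Silicone fibres spun in a particle-loaded temporary shell, for example, can look flawless yet merge into an airtight film after curing and washing. An unsheathed gland may similarly look like a finished carcinoma while remaining confined, so the incidence may be too high.

In MYC-transgenic mice, pre-invasive cribriform lesions often lose almost all muscle but keep basal cells, and their microinvasive offshoots are less atypical than intraepithelial neoplasia. Whether rats follow suit needs checking. Score a pilot with and without keratin 5 or p63, using benign glands as controls. Examine buds even when their nuclei look mild, and count unequivocal invasion only where infiltration accompanies total basal loss.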